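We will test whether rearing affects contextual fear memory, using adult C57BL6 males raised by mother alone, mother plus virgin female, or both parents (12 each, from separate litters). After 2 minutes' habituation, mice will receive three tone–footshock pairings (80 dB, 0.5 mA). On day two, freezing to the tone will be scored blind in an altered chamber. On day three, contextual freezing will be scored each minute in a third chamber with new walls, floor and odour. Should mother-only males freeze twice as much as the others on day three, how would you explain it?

Contextual fear memory is measured by returning an animal to the place where it was shocked. Here, the day-three chamber has new walls, floor and odour, so the mice are never tested in the training context. Freezing there reflects generalised fear, sensitisation by the shocks, or a response to novelty.

Could baseline anxiety account for a group difference? In this design it could, since an unfamiliar chamber is just where a more anxious mouse might freeze more. Scoring the two minutes before the first shock would help, although equal baselines would not exclude different reactions to being shocked. Tone freezing on day two measures cued memory and cannot fill the gap.

The protocol should include a tone-free test in the original chamber, counterbalanced with the novel one. The difference between the two would measure context-specific memory.

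As planned, doubled freezing in mother-only males would most plausibly mean greater fear generalisation or anxiety after shock. It would not show that they have stronger contextual memory.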